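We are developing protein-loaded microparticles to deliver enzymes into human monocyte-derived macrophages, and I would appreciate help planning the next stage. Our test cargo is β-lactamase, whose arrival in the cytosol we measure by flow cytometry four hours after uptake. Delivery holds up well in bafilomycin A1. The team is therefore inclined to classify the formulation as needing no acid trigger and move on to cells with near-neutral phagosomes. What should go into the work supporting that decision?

Delivery can persist under bafilomycin either because the particles need no acid or because incomplete inhibition leaves the small pH drop they do need. In the second case, they could fail in neutral phagosomes. Your result so far suggests only that strong acidification is unnecessary. Evidence for this problem is narrow and laboratories differ, so check it in your macrophages. Steps 1 to 3 matter most.

1. Measure acidification across all four hours. Attach pHrodo to matching particles and coat them with ovalbumin. Include untreated, vehicle and bafilomycin samples. At each time, stain external particles with antibody on ice so that you can exclude them, then analyse the chilled, living cells without delay.

2. Refer each signal to its starting value. Calculate R = (D − S)/(V − S), where D is the drug signal, V the vehicle signal and S the starting signal. A sample can be far dimmer than vehicle and still have acidified. R is not a pH, which you obtain by calibrating with ionophores in known buffers.

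3. Neutralise by a different mechanism. Find the lowest ammonium chloride concentration that prevents the fluorescence rise and maintain it throughout. Confirm that the reporter tolerates it, then measure delivery with vehicle, bafilomycin and base in parallel.

4. Determine your sensitivity. Reduce enzyme loading stepwise, keeping total protein fixed, and compare cells holding one particle. A large cut in cargo may barely move the percentage of positive cells.

5. Classify the formulation. Delivery under both agents, with verified neutralisation, means acidification is dispensable within your sensitivity. Inhibition by both supports an acid requirement. Inhibition by the base alone, where bafilomycin neutralised only partly, means a mild drop may matter. It provides neither proof nor a threshold, and ammonium chloride also causes swelling and changes trafficking.

If calibration shows that bafilomycin keeps these phagosomes fully neutral throughout, you can set aside the concern about residual acidity.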